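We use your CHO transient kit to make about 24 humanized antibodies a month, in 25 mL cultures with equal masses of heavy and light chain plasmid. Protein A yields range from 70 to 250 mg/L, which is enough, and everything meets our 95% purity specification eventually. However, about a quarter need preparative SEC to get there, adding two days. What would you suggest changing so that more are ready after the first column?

I'd first try more light chain plasmid, at a heavy to light mass ratio of 1:2 with total DNA unchanged. Excess light chain often reduces aggregates and incomplete assemblies, and the surplus passes through protein A. Compare 1:1, 1:2 and 1:3 on four troublesome antibodies and two good ones, scoring yield and analytical SEC purity.

Your existing SEC traces will help direct this. Smaller species lacking light chain favor the ratio change, whereas aggregate can also form during acid elution. To test that, split one harvest and compare your usual elution with pH 3.5 to 3.8, collected directly into enough 1 M Tris at pH 8 to neutralize it. Milder elution can also leave some aggregate on the column.

A late shoulder may be heavy chain dimer, since some humanized heavy chains pair with themselves, are secreted without light chain and still bind protein A. Look for about 100 kDa by non-reducing CE-SDS or intact mass, and try ratios up to 1:5 for those antibodies.

If neither ratio nor elution changes help, spend some of your spare yield on harvesting a day or two earlier, ideally above 80% viability, or try 32°C from the day after transfection if your protocol doesn't already include a shift.

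Antibodies that fail under every condition probably have a sequence liability, so look for shared frameworks or hydrophobic CDRs. Some will still need polishing, but running analytical SEC on the day of elution and keeping a preparative column equilibrated should shorten the delay.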